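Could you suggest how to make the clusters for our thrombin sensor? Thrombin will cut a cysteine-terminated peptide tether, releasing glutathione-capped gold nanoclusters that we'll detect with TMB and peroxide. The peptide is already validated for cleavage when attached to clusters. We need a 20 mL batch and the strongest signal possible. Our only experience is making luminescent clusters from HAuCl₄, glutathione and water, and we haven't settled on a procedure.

The usual concern is that the cluster will block the enzyme's access, but your peptide's validation covers that.

Less obvious is that your experience comes from making the same material for a different function. Familiar conditions tend to get carried over unexamined, although what produces a good emitter needn't produce a good catalyst.

For you, the habit at issue is letting the mixture sit at its own pH, around 2. Each cut would then release a weak reporter, and low thrombin levels could disappear into the noise. Growing the clusters at pH 10 makes them about 30 times more active towards TMB. No one has proved why, and their mass and ligand content barely differ. Expect a smaller improvement in the assembled sensor, perhaps severalfold in signal.

Combine 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM reduced glutathione. While it is still unheated, add 280 µL of 1 M NaOH and check that it reads about pH 10. Stir at 500 rpm and 70 °C for 24 hours. Add your peptide to the crude product at about 0.5 mM and heat for 12 hours more. Exchange three times into phosphate-buffered saline on 10 kDa filters, and pass through a 0.22 µm filter. After the cleavage step, develop the released clusters in TMB with 1 M peroxide at about pH 3, because even base-grown clusters need acid to work well.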